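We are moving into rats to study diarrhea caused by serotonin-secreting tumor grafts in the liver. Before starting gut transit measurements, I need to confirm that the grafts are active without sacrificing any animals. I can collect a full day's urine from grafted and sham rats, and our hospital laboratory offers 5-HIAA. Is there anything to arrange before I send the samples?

Arrange a pilot that measures serotonin as well. In tumor-bearing mice, 5-HIAA can remain near baseline despite serotonin excess, so relying on it alone could make active grafts look silent. The mouse findings are inconsistent across labs and may not transfer to rats.

Freeze the 24-hour collections promptly, then thaw, centrifuge and acidify to pH 2–3. Measure unconjugated serotonin by LC-MS/MS with a deuterated standard, along with 5-HIAA and creatinine. Compare ln(analyte/creatinine) between grafted and sham rats for both markers, and confirm the better discriminator in fresh animals.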